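Two bottles with the same name can behave differently, because a specification controls only part of what is inside.

Chemists grow fluorescent gold clusters within serum albumin. You might expect defatted albumin to be the better template, but its clusters are a little dimmer. The ordinary grade carries fatty acids that help, probably by making the clusters' surroundings stiffer or less polar.

Physiologists euthanise rats with pentobarbital before studying their arteries. With one brand, the vessel lining gives calcium signals when fluid flows over it. With another it is almost silent, possibly owing to additives, and looks naturally insensitive. In both fields, the result follows the product.

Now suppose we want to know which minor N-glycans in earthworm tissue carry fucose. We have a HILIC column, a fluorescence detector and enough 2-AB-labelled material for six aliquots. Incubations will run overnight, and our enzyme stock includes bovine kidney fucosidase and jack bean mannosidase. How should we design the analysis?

Our fucosidase, like that albumin, comes from an animal and may bring along things that we'd mistake for its own action. The counterpart of the fatty acids is something you have to look up: β-N-acetylglucosaminidase, at up to about 0.2%. Given a night, it apparently removes enough terminal GlcNAc to let mannosidase destroy small peaks containing no fucose. We'd then attribute to the worm, as to the artery, a property of our bottle, and overestimate fucosylation.

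For earthworms this is a suspicion, so design the analysis to settle it. Leave one aliquot undigested. Give three others mannosidase, fucosidase and glucosaminidase singly, and a fifth the mannosidase and fucosidase together. Save the sixth for mass spectrometry. If a peak goes only with the pair, check whether glucosaminidase moves it, and don't call it fucosylated unless its mass includes fucose's 146.06 daltons.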